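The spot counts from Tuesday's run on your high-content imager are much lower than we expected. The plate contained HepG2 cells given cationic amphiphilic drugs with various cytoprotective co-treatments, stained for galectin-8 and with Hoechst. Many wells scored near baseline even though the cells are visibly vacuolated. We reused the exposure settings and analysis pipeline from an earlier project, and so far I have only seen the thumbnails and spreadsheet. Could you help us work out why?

My first suspect is the reused pipeline. Spot size and intensity thresholds rarely transfer between projects, and clumped, vacuolated HepG2 cells segment badly. Open full-resolution images from a vehicle well, a drug-only well and a few unexpectedly low wells, with the masks overlaid, since thumbnails won't resolve puncta.

If you can see spots that weren't counted, retune the detection on your controls and reanalyse the whole plate. Check that the cytoplasm mask reaches the cell edge and that cells with distorted nuclei aren't being discarded.

If the images are dim, saturated or blurred, the plate needs reimaging with fresh exposure and focus settings, ideally as a short z-stack at 40x. Keep it in PBS, sealed and dark at 4 °C meanwhile.

If the images are sharp and galectin-8 is diffuse, the counts may be right. Cationic amphiphiles often swell lysosomes without rupturing them, and your co-treatments could prevent rupture while leaving the vacuoles. Puncta in drug-only wells would support that. If one co-treatment is the calcium chelator BAPTA-AM, it might be blocking galectin-8 recruitment despite damage, so compare galectin-3 staining with drug-only wells before calling it protective. Check the nuclear counts too, because the most damaged cells may have washed away.

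If nothing on the plate is positive, stain a few fresh wells after 1 to 2 mM LLOMe for an hour. No puncta there points to the antibody or permeabilisation, while clear puncta mean your drugs need a dose and time course.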